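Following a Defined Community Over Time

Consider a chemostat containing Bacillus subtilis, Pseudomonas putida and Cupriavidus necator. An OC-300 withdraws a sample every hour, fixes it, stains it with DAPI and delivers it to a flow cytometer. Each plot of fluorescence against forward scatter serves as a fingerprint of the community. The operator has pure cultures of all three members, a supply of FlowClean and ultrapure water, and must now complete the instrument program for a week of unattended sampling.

The program should end each measurement with one wash of 1% FlowClean (one volume in 99 volumes of ultrapure water) and two ultrapure water rinses. All three must reach the ports, syringe, chambers, tubing and transfer line.

Although the product is sold ready to use, full strength offers little advantage over water in removing cells. At full strength, or even at 10%, it can also alter fingerprints in ways that resemble community change. The likely cause is residual enzyme and detergent acting on cells as they incubate.

Some transfer between samples remains:

Carryover (%) = 100 × blank cell concentration / preceding sample cell concentration.

Values of roughly 1–4% are to be expected, well above a specification such as 0.1%. A population that falls to a few percent of its previous concentration may therefore be absent altogether.

Because this recipe rests on few species and one setup, it requires local validation. Process about ten culture and water pairs per member, and compare fingerprints with those from manual preparation and water-only washing. Adopt the weakest solution that gives nearly minimal carryover and keeps fingerprints within replicate variation.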